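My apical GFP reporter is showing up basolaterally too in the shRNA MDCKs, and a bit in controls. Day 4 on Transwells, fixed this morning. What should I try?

My best bet is that the monolayers aren't fully polarised at day 4, since the controls show it too. Repeat at day 7, seeding around 250,000 cells per 12 mm insert and feeding both sides daily. Check that the knockdown lasts that long.

Meanwhile, stain today's filters for ZO-1, gp135 and E-cadherin, and take confocal z-stacks to separate the causes:

- Patchy ZO-1 or flat cells in controls point to immaturity, which longer culture should fix.
- Basolateral GFP mainly in the brightest cells suggests saturated sorting. Use less DNA or a low-expressing stable line, and compare cells of matched brightness.
- Disrupted junctions or misplaced E-cadherin only in the knockdown suggest a general polarity defect. Try inducing the shRNA after polarisation.
- Normal junctions with more basolateral GFP at matched expression suggest real missorting. Confirm it with a second hairpin or a rescue.

A little basolateral signal is common for apical reporters, so compare the apical fraction between groups. Next time, measure transepithelial resistance or dextran leak before fixing, and mount with spacers so the coverslip doesn't squash the cells.

If imaging stays ambiguous, biotinylate the apical and basolateral surfaces of separate filters on ice and blot the pulldowns for GFP. That also distinguishes surface reporter from vesicles just beneath the membrane.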